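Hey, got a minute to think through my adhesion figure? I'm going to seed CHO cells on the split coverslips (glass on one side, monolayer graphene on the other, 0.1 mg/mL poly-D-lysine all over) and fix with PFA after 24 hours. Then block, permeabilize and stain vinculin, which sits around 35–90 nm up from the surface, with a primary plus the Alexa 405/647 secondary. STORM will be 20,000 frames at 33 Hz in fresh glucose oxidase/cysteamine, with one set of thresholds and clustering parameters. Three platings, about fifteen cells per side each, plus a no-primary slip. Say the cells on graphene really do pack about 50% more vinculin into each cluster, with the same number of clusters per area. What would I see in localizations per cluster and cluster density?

You should see roughly 50% more localizations per cluster on graphene, with about the same number of clusters per area. Each vinculin gives several localizations through antibody labelling and repeated blinking, but with shared staining, buffer and settings, that multiplier should cancel in the ratio, as long as the blinks are sparse enough to resolve.

Graphene does quench nearby dyes, so I wondered whether it could change that multiplier on one side. However, the transfer rate falls with the fourth power of distance, with half quenching at roughly 18 to 20 nm. That gives a rough brightness loss of 5 to 10% at 35 nm, 2% at 50 nm and almost nothing at 90 nm. The antibodies will put some dyes lower and others higher, but most stay well outside the strongly quenched zone, and Alexa 647 blinks are bright enough that slight dimming will barely affect detection. Coupling that weak should also do little to the blinking. So a cluster averaging 100 localizations on glass would average around 150 on graphene.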